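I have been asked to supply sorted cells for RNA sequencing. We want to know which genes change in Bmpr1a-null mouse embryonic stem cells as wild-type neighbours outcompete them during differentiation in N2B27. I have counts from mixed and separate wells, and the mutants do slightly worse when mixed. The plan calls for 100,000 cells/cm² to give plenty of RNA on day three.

At that density I might sequence mutants that are hardly losing. Killing needs extracellular proline, which represses their protective ATF4 stress response, and packed wells probably use it up. I'll get my RNA from more wells, seeded near 20,000 total cells/cm² and fed daily with medium containing about 0.2 mM proline.

Labs disagree about the density effect, so I'll first try half and double that too. For days three and four, I'll calculate 1 − (mutant fold expansion mixed / mutant fold expansion alone), matching total density. I'll sequence whichever condition scores highest with healthy monocultures.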